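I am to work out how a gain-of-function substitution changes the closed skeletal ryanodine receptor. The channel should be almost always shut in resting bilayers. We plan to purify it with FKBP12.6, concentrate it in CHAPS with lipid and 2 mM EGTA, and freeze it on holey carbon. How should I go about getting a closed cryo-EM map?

One component is there just to keep things dissolved, yet it enormously outnumbers the protein. At such odds, even a feeble interaction can decide the outcome. Sugar chemists meet this with pyridine, a solvent so plentiful that it attacks reactive sugars and diverts them from the intended coupling.

I expect no such reaction from CHAPS, but I do have an abundant bystander and an unusually responsive partner. The direction has to come from knowledge of this receptor: the preparation favours opening, probably through the detergent. I could spend the whole session collecting the wrong state.

So my mutant may be mostly open without agonist, even if wild type is closed. That rests on one mutation, so I'll first compare mine with wild type in bilayers at 2 mM ATP and 40 nM free calcium. If it opens much more, I'll include calcium-free calmodulin in a pilot to try to recover a closed minority. Wild type will get identical additives, detergent, grids and processing, and I'll judge fractions only against that control, comparing closed map with closed map.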